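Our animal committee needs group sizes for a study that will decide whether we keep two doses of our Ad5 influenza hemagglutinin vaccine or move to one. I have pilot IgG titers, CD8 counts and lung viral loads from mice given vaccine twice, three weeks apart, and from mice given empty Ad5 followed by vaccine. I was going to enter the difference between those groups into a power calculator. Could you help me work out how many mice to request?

That pilot difference will probably lead you to request too few. Your controls had already seen Ad5, which in mice usually cuts antibody and CD8 responses to a later Ad5 vaccine, sometimes to nothing. They cannot stand in for a single-dose group. Sample size depends on the inverse square of the effect, so if the true log difference is half as large, you need about four times as many animals.

1. **Add a true single-dose arm.** Plan for vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D), keeping dose, route and interval identical. Your decision rests on A versus B, while D shows the unprotected viral load.

2. **Power for the smallest worthwhile gain.** For 80% power at a two-sided 5% level, use roughly n = 16s²/d² per group. Here d is the smallest A − B in log10 titer that would justify two doses, and s is the standard deviation of log10 titers. With s = 0.3 and a twofold gain (d = 0.3), request about seventeen, allowing for the small sample. Repeat for the other deciding outcomes and take the largest number. Your pilot can supply s, unless values pile up at an assay limit.

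3. **Validate the readouts.** Make sure the insert carries a CD8 epitope recognized by your strain, and test for anti-Ad5 antibodies before the second injection.

4. **Separate the effects.** A − B is the sum of the antigen's share, A − C, and the vector's share, C − B. Test the latter in both directions, with confidence intervals, for IgG, CD8 cells and viral load individually. Experience varies from lab to lab, with antibodies occasionally enhanced, so you need your own estimate.

5. **Decide from A − B.** Keep both doses if it supports a worthwhile gain. Should C match A while both outperform B, the vector may be supplying much of that gain. Lungs below the detection limit in two arms cannot establish that their schedules are interchangeable.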